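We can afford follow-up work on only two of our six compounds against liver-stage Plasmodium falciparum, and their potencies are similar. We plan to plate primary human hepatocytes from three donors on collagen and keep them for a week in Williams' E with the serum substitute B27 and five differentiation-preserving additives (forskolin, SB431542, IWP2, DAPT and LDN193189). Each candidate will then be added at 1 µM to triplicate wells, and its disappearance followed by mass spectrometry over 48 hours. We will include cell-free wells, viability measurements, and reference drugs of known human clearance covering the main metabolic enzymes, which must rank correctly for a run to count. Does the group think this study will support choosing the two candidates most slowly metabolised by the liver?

Primary hepatocytes on collagen ordinarily lose much of their drug-metabolising activity within days, which could make every candidate look stable after a week. Here, though, the five additives are present to prevent that dedifferentiation, and the reference drugs test whether it has been prevented. The additives might themselves shift the enzyme balance, as forskolin can induce CYP3A4, but a large distortion should disturb the ranking of references covering the main enzymes, and that run would not count. Three donors also limit the influence of one unusual genotype.

Disappearance need not mean metabolism, since compounds can decompose or stick to plastic. The cell-free wells will reveal both. Uptake into cells would tend to give an early drop followed by a plateau, which a time course distinguishes from continuing turnover. Conversely, a toxic candidate could appear stable by killing the cells, but the viability measurements would expose that.

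B27 contains albumin, so a tightly bound candidate will have less free drug available and will disappear more slowly. That would matter if we wanted absolute clearance values for unbound drug. However, albumin binding also restricts hepatic clearance in blood, particularly for slowly metabolised compounds, so its effect here runs in the direction relevant to our choice. At 1 µM, we are also below saturation for most metabolic enzymes, and fractional loss should be a fair basis for comparison.

Finally, might the slowest candidates be too stable to separate? A half-life of 24 hours leaves 25 percent at the end, one of 48 hours leaves 50 percent, and one of 100 hours leaves about 72 percent. Triplicate mass spectrometry should resolve differences of that size. Compounds that tie because they barely disappear would all meet our aim of slow metabolism.

Yes, we can be reasonably confident that this study will support choosing the two most slowly metabolised candidates, and it should go ahead as planned.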